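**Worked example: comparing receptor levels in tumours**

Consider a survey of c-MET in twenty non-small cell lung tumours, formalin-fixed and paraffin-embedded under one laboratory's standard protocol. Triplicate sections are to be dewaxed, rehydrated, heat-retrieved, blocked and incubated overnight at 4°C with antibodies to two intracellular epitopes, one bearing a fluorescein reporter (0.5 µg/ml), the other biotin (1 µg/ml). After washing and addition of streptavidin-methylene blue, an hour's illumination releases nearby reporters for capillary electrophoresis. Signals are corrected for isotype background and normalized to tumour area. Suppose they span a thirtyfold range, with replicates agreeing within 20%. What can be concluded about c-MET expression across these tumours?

Let's ask what differs between these tumours besides c-MET. We only get signal when both antibodies bind close together, so epitope accessibility matters, and neither isotype subtraction nor replicate sections would cancel a block that had been fixed differently. Could that explain the spread? We would need one tumour to expose only about 3% as much of its receptor as another. With one laboratory's fixation protocol and common retrieval, that is implausible short of badly mishandled tissue, which would usually show in the histology. Differences of perhaps twofold, as a rough allowance, are more credible. They could swap neighbours in the ranking, but would leave most of the range intact.

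Next we look at the denominator. Equal tumour areas need not contain equal numbers of cancer cells, because cell size and intermixed stroma vary. That error doesn't cancel either, but it is again likely to be modest beside thirtyfold. It mainly means we should report signal per area and avoid claiming receptors per cell.

We might also wonder about endogenous biotin recruiting the photosensitizer. But release still needs a reporter antibody bound nearby, and the need for both binding events, together with background correction, should keep this contribution small.

So we can conclude that these tumours differ widely in c-MET protein, with a measured range of about thirtyfold per unit tumour area, and we can confidently separate high from low expressers. We shouldn't insist on the order of closely spaced samples, and these measurements don't establish receptor activation or gene amplification.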